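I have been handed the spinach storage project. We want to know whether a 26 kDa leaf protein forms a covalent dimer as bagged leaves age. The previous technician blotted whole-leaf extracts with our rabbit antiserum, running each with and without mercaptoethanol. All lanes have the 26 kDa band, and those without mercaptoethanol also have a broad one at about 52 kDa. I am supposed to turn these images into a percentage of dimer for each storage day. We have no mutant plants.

The usual calculation divides the upper band by the sum of both, but that assumes both are our protein. At 52 kDa in leaf extract, my first suspect has to be the Rubisco large subunit, RbcL. It can attract more nonspecific antibody signal when reductant is omitted, so the clean reduced lanes prove little. I could end up plotting Rubisco content against storage time.

I will first stain the membranes for total protein and overlay the signal. If the upper band has RbcL's position and outline, I will provisionally call it background. I will also see whether the 26 kDa band weakens without mercaptoethanol. It should if much has dimerized, although the forms may transfer differently.

Lacking a mutant, I will probe unreduced lanes with preimmune serum, an unrelated antibody and secondary alone, and try depleting Rubisco. This effect has been described for very few antibodies, so I need to test ours, and a real dimer could lie at the same position. I will calculate no percentages until I know the band contains our protein.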